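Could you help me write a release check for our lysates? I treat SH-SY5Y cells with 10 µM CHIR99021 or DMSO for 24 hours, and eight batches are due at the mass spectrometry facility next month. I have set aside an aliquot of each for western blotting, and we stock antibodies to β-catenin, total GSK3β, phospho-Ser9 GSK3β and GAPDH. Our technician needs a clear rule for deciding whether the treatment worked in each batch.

Pass a batch when β-catenin rises and loading is comparable. Do not require total GSK3β to match DMSO. Although CHIR99021 works by competing with ATP, it can also lower the amount of GSK3β protein, including in your cells at your dose and duration. Demanding equal bands could make you discard good lysates.

1. Run each treated sample beside its own DMSO control, with equal protein and unsaturated exposures. Judge loading by GAPDH or a total-protein stain, never by GSK3β.
2. Calculate a separate fold change for β-catenin, total GSK3β and phospho-Ser9: (band/GAPDH) in treated cells divided by (band/GAPDH) in DMSO.
3. Before scoring the eight batches, run several independent pilots, ideally confirming the response by AXIN2 induction or a Wnt reporter. There is no universal β-catenin cutoff, so put yours beyond the variation among DMSO replicates.
4. Check that the rule passes the confirmed pilots and fails comparisons of DMSO with DMSO.
5. Give your technician this sentence: "Total GSK3β may be lower after treatment, and this is acceptable." A weaker GSK3β band with stronger β-catenin and steady GAPDH fits a drug response. If every band fades, investigate loading, transfer or degradation.
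6. Record phospho-Ser9, but leave it out of the decision, because the drug acts without that phosphorylation. If you report phospho/total, show both components. A halved total with an unchanged phospho band would double the ratio with no gain in phosphorylated protein.

Neither the usual size of the GSK3β decrease nor its mechanism is established. If it recurs in your pilots, count it as supporting evidence, but do not make it compulsory without that validation. Repeat the pilots if you change the dose, exposure time or inhibitor.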